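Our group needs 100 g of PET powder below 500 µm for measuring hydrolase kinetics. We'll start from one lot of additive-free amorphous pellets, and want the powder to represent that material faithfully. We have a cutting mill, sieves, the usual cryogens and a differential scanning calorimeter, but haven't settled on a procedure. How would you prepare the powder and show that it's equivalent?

Inhibitors leaching from the plastic are a common concern, but your additive-free resin largely removes it.

Breaking up a solid puts energy into it, and can alter its internal state along with its size. Such changes need not involve crystallization, so the customary test for damage may come back clean.

For PET, the vulnerable part is the mobile amorphous fraction that hydrolases attack most easily. Grinding can make some of it rigid and more resistant, though still amorphous, probably by frictional heating. Powder approved on crystallinity alone could then give misleadingly low rates. Your equivalence test must cover both amorphous fractions.

Set aside some pellets, freeze the rest in liquid nitrogen, and keep them cold while milling. Dry powder and reference at room temperature. With heat capacity calibrated, scan three 5–10 mg samples of each from 0 to 300 °C at 10 °C/min, and analyze the first heating.

Extrapolate the baselines to the midpoint of the glass transition, and divide their gap in W/g by 0.167 K/s to obtain the step height, ΔCp. If relaxation or cold-crystallization peaks intrude, use the reversing signal of a modulated scan. The mobile fraction is ΔCp divided by 0.405 J/(g·K). Crystallinity is the melting enthalpy minus the magnitude of the cold-crystallization enthalpy, all divided by 140 J/g, and the rest is rigid. Reject any powder whose mobile fraction has fallen and rigid fraction risen beyond measurement uncertainty, even if its crystallinity is unchanged.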